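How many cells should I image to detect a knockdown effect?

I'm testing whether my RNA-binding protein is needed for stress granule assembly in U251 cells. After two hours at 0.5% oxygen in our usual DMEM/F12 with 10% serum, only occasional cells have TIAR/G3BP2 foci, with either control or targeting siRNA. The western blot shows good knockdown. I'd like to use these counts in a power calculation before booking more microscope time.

Your DMEM/F12 contains about 0.5 mM sodium pyruvate, which can stop hypoxia from inducing granules. More imaging won't help if your knockdown has no response to reduce.

An hour before gassing, rinse all groups, including normoxic controls, into pyruvate-free, high-glucose DMEM with glutamine, keeping your serum. Repeat the two-hour exposure and fix straight away. Most hypoxic control-siRNA cells may then be positive. This effect hasn't been widely tested, so check it by returning 1 mM pyruvate to parallel wells. Base your power calculation on the new counts and their variation between independent experiments.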